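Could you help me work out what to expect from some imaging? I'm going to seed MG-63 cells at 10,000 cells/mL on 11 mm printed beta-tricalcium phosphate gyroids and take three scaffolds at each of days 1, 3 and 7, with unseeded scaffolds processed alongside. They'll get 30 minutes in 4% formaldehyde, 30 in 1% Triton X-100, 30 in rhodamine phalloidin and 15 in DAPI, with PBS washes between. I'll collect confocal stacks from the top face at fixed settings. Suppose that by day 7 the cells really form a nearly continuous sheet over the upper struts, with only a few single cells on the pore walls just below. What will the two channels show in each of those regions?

The single cells on the pore walls need the closest look, because a lone round DAPI spot on a ceramic could be a fluorescent grain or trapped dye. However, a real nucleus will be roughly 10 to 20 µm across and lie within an actin-stained cell body, and your unseeded scaffolds will show what the material produces alone. A stray speck would be easy to discount and could not mimic a sheet.

On the upper struts, the rhodamine channel will show a nearly continuous layer of spread, spindle-shaped or polygonal cells following the curves, with stress fibres and occasional gaps. DAPI will show many closely spaced oval nuclei within that layer. The pore openings will be mostly dark.

On the walls just below, expect a few separate actin outlines, each normally containing one nucleus, against dark or faintly glowing ceramic. At fixed settings these will probably look dimmer, and steep walls will foreshorten them in projections. The ceramic scatters light strongly, so surfaces hidden beneath the struts will be out of view.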